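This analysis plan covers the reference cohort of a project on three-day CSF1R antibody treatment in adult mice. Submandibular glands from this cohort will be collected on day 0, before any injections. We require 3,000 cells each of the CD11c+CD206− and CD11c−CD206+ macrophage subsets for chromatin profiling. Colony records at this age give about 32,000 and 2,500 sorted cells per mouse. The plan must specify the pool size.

We will use the colony yields directly. After days of CSF1R blockade, subsets can be lost unequally, and CD206+ results conflict between labs, so anyone sizing a dosed cohort should check both in a pilot. This cohort is collected before dosing, so no depletion adjustment applies.

Mice per replicate equal required cells × 1.5 for safety ÷ yield, rounded up. The CD11c+ subset needs one mouse, and the CD206+ subset needs 4,500 ÷ 2,500, or two. Each replicate will therefore pool two mice.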